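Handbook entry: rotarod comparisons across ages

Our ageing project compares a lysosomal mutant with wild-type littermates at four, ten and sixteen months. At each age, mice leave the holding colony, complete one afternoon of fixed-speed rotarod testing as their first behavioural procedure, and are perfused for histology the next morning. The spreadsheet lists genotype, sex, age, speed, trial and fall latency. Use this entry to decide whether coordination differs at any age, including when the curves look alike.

Most people start by comparing genotypes at each age, and you should do so here. That reading needs qualification when the same mice return to the rod, because even a few earlier sessions on another protocol may let mutants compensate. In this project, each age uses separate animals on their first test, so there is no previous training to carry over.

1. Plot latencies by trial and sex within each age. Pooling too soon can hide a short-lived or sex-specific difference.
2. Check how many runs reach the time limit. Those values are lower bounds and should be treated as censored.
3. Fit genotype, age and their interaction, together with speed, trial and sex. Include a random effect for mouse, because runs from one animal are correlated.
4. Give the genotype difference and confidence interval at each age. The interval shows how large a deficit remains compatible with the data.
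5. Where the groups match, write "rotarod coordination did not differ detectably between genotypes." No training caveat, additional cohort or unfamiliar task is needed, because these mice were already naive.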